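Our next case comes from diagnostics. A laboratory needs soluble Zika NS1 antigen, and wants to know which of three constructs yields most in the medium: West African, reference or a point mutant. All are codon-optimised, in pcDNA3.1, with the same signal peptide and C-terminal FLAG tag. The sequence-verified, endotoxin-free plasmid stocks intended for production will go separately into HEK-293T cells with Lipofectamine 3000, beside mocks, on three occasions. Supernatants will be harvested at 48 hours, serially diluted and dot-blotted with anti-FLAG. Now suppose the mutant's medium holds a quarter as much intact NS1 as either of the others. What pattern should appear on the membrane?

I start with what a dot blot works best on, which is a soluble protein that sticks to the membrane, displays its epitope and arrives without enough other protein to crowd it out. Secreted NS1 is a soluble, lipid-containing glycoprotein oligomer in culture medium, so I need to see whether it qualifies.

Would the tag be equally visible in all three? Oligomerisation could partly shield it, and passage through the Golgi can sulfate the FLAG tyrosine and weaken antibody binding. But the tag, its position and the host cells are the same, so these effects should be shared. To erase the difference, one substitution would have to make the terminal tag four times as detectable, which is unlikely.

The method also assumes that tag means intact protein, since nothing is separated by size. Could tagged fragments fill in the mutant's missing signal? They would have to survive and bind the membrane at about three times the level of its intact protein. Misfolded NS1 is much more likely to be retained and degraded inside the cell, and small clipped peptides bind poorly, so I don't expect that.

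Then there is the medium. Any serum protein will compete for the membrane and may flatten the differences between the most concentrated dots. That burden is matched across samples at each dilution, though, and the series lets me compare them where the signal responds to the amount loaded.

I therefore expect similar West African and reference rows, with the mutant giving about a quarter of their background-subtracted signal in the linear range. In a twofold series it should fade out two steps earlier, so that the mutant at 1:8 resembles the others at 1:32. The first dots may look more alike through saturation, and the mocks should show only background. Either the West African or the reference construct would be the better producer.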